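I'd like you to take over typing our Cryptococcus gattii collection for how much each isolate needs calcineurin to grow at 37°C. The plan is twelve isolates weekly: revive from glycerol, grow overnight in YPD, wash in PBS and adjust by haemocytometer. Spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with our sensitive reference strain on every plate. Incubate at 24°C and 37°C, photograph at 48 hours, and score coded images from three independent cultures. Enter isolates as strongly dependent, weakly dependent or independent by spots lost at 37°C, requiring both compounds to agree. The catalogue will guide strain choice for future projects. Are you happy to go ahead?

What we see on these plates is growth in the presence of a drug, while what we enter in the catalogue is dependence on an enzyme. Let's work out where those could diverge. General drug toxicity should show at 24°C, and an isolate that simply dislikes heat should show on the 37°C vehicle plate. The sensitive reference would reveal inactive drug or a cool incubator. Capsule and clumping can disturb counts, but comparing spots from the same suspension largely cancels that.

Requiring both compounds to agree is useful, because FK506 acts through FKBP12 and cyclosporin A through cyclophilin. Temperature-specific killing by both is good evidence of calcineurin dependence, and a mutation in one binding protein would appear as disagreement.

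Growth on both drugs is harder to interpret. Each must enter the cell and inhibit enough calcineurin to bring activity below what that isolate needs. Lower permeability, stronger efflux or a larger reserve of calcineurin could protect against both at once. Such differences are plausible across a group as diverse as C. gattii, and our reference only proves that the doses work in the reference. An isolate could therefore grow well on both plates yet fail at 37°C without the enzyme. The same problem could make strong dependence look weak, and future projects might select precisely those misclassified strains as interesting exceptions.

We can go ahead with the spotting, with two changes. We should record the results as inhibitor sensitivity, and, before translating them into dependence, delete the catalytic subunit gene CNA1 in a few tolerant and intermediate isolates spanning the lineages, plus a sensitive one. We would recover the mutants at 24°C and test them at 37°C alongside complemented strains. We can be fairly sure of the sensitive calls, but drug tolerance alone carries a real risk of falsely suggesting independence.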